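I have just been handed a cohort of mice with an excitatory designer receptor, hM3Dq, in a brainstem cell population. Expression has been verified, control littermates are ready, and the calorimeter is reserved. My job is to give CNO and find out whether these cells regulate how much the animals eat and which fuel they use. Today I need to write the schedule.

The standard move is one dose of 1 mg/kg, but that much activation could tip my mice towards torpor. They would eat less and lean on fat, and I might mistake a general slowdown for specific regulation. My controls, lacking the receptor, would give no warning.

So I will schedule three days to acclimate, three for baseline, and then vehicle against 0.03, 0.1, 0.3 and 1 mg/kg. I will take temperatures before each injection and after 2 and 24 hours. From gases in ml/h, I can get kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, viewed hourly so that I catch short dips.

My conclusions will rest on the weakest effective dose that keeps temperature and expenditure normal. Perhaps that is 0.03 mg/kg, but I cannot assume a figure from one circuit transfers. If no dose qualifies, I will describe the effects jointly. Afterwards I will check whether VCO2/VO2 still falls relative to vehicle without food, and test taste avoidance before calling anything satiety.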